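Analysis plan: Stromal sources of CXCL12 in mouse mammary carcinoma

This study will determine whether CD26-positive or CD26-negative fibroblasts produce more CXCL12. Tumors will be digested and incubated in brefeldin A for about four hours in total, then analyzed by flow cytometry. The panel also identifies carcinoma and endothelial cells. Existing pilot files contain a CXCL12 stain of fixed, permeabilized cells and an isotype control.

**Primary outcome.** We will compare estimated internal CXCL12 between subsets, paired within tumors. Permeabilized staining alone also counts chemokine captured on the membrane, which may inflate one subset more than the other. Secretion blockade leaves this pool in place, and isotypes cannot detect it.

**Measurement.** Each digest will supply an aliquot stained cold and intact before fixation and permeabilization (S), and another stained afterward (T). Antibody, concentration and acquisition settings will match. After subtracting each aliquot's own background from subset medians, we will report T − S as internal signal and S/T as surface fraction.

**Sensitivity check.** Because this correction is unvalidated and fixation changes staining, we will repeat internal staining after blocking the surface with the same clone, unlabeled.

**Decision rule.** Producer status will require agreement between internal signal and sorted-cell qPCR, since endocytosis also puts protein inside cells. High S/T with little transcript will suggest capture without ruling out synthesis. Carcinoma and endothelial cells will be evaluated before any principal source is named. Pilot files will support claims of positive staining only.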